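Endocytosis inhibitors are meant to reveal how particles enter cells. With DNA nanostructures, pretreatment can also reduce attachment to the cell surface, for unknown reasons. Anyone counting only internal particles then blames blocked entry for a loss that partly reflects poorer binding.

Aminooxyacetate is meant to stop a bacterial enzyme from making hydrogen sulfide. Yet cultures can release more gas, probably because the drug also inhibits related enzymes that consume it. In both cases, a single reading combines the intended effect with an unmeasured one.

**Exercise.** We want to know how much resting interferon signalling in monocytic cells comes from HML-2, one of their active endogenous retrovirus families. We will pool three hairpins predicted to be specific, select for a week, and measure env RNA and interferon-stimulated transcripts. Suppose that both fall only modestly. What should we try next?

**Solution.** Stronger knockdown is tempting, but first establish what is being knocked down. The hairpins correspond to the drugs, and other retroviral families to attachment or sulfide consumption. Like attachment, those families can promote the outcome, so even this modest effect may overstate HML-2's share.

Targeting HML-2 can lower distant families with no predicted hairpin match, possibly because weaker interferon or NF-κB signalling quiets their promoters. Measure about five expressed families, starting with HERV9NC, HERV4 and HERVK3 if you lack expression data. Test hairpins singly, include no-reverse-transcriptase controls, and calculate 2^(−ΔΔCt) against a non-targeting control. If others decline, report the phenotype as following a reduction in several families.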